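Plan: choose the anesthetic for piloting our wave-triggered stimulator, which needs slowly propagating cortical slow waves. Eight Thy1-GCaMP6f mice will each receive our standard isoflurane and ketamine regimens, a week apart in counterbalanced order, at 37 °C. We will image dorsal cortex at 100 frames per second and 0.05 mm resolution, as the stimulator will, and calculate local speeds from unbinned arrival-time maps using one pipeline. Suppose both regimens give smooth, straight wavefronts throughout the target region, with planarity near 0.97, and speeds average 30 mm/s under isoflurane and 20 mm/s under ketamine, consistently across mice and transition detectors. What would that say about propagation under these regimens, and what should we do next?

My first worry is the sampling. At 30 and 20 mm/s, a front crosses one pixel in about 1.7 and 2.5 ms, well inside a 10 ms frame. Local speeds therefore depend on subframe timing, and noise in an unbinned arrival map can inflate gradients and make a wave look slow. Could ketamine simply give noisier maps of equally fast waves?

If so, I would expect the local directions to scatter too. Jitter large enough to cut apparent speed by a third should roughen the fronts and lower planarity substantially, yet both regimens give smooth fronts near 0.97. Rounding to whole frames would leave terraces in the maps, which also fits poorly with that smoothness. Across 3 mm, the transit times would be 100 and 150 ms, a comfortably resolved difference. I see no reason to rebin or image faster.

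What about geometry? Collisions or curved fronts could distort an average, but these fronts are straight throughout the target region. Different calcium rise shapes could shift detected onsets, though a uniform shift leaves speed unchanged, and agreement across transition detectors argues against a threshold effect. Blood volume changes affect fluorescence too, but they are too sluggish to be a persuasive source of these consistent onset delays.

Each mouse is its own control, order is counterbalanced and temperature is held, so animal differences, carryover and cooling are weak explanations. Anesthetic depth may contribute, but it is part of the regimens I am choosing between. The stimulator will also see the waves through these same imaging settings.

I would conclude with good confidence that both regimens support orderly travelling waves, and that propagation is about a third slower under our ketamine regimen. We should choose ketamine and proceed to the stimulator pilot with the planned imaging and analysis.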